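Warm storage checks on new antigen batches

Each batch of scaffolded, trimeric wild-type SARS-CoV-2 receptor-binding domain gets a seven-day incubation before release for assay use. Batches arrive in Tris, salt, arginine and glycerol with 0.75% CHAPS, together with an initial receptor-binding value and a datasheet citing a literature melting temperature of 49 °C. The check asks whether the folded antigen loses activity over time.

A 37 °C run could fail a good batch. This buffer appears to lower the melting midpoint from about 49 to 37 °C, leaving half the antigen unfolded.

1. Measure a tryptophan fluorescence melt with and without CHAPS, because its responsibility is likely but unproven.
2. Hold 10–12 °C below the formulation's midpoint and below the onset of unfolding, so the antigen ages folded. Without a curve, use about 25 °C.
3. Remeasure for any other protein or detergent, because findings are mixed and shifts can go either way.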